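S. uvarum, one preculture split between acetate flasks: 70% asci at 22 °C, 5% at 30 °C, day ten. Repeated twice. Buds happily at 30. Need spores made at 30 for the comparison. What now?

Try plates before giving up on 30 °C. That is near the limit for S. uvarum sporulation, which fails at a lower temperature than budding does, but cells that barely sporulate there in liquid can do well on agar.

Grow three colonies overnight in 5 mL YPD each at 25 °C. Pellet, resuspend in 450 µL water, and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Incubate for ten days, using plates at 22 °C too, so only temperature differs. Not every strain responds, so compare four-spored asci against a flask at 30.

If yield stays low, scale up and enrich. At 5%, 50 mL at 2 × 10^7 cells per mL still holds 5 × 10^7 asci. You can pick tetrads directly for dissection. For bulk spores, digest with Zymolyase, lyse the remaining vegetative cells in water with detergent, and check purity under the microscope. Treat the 22 °C sample identically and measure viability in both, remembering that the few cells that succeed at 30 may be unrepresentative.

As further fallbacks, run 26 and 28 °C, and check the actual temperature, since one degree matters near the limit. Also move portions from 22 to 30 after about 6, 12, 24 and 48 hours, staining with DAPI and counting asci at transfer and at the end. If cells moved before their divisions finish well, the sensitive step is early, and you can get spores whose walls were built at 30.

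That shift suits a comparison of spore properties. If the whole of meiosis must be warm, use plates or enriched spores, backed up by the highest temperature that sporulates decently.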